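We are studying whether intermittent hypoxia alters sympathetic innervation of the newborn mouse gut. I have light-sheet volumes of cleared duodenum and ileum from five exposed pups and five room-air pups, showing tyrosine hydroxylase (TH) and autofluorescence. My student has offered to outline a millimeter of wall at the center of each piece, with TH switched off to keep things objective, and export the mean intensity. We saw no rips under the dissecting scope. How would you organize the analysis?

Let the condition of the wall decide where you measure. A piece with no visible rips may still have shed its outer muscle together with the myenteric plexus, and even micrographs can barely show the loss. Because that layer is so rich in axons, a stripped stretch gives less total signal, less fiber length, and probably a lower mean.

Keep your student objective by concealing the group labels. The TH channel needs to be on, or bright mesenteric bundles lying along the wall can slip into the outline and inflate the result.

1. Render each whole piece as 3D surfaces from autofluorescence and TH, using Imaris Surfaces or an equivalent.
2. Examine the full circumference for steps in the muscle and windows of bare submucosa. Spend most of your care here.
3. Confirm that the myenteric and submucosal networks are both complete, and settle doubtful areas in slices. Retain faintly stained areas if their layers are present.
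4. Crop to undamaged wall. If there is none, discard the piece.
5. Remove incoming bundles by following their path from outside the gut. Do not threshold them out, as you could erase bright plexus.
6. Leave out the mucosa and lumen to avoid signal from dopaminergic cells and gut contents.
7. Apply this mask to the original TH data and calculate mean intensity as summed intensity divided by retained volume.

Inspect the finished masks in 3D, try slightly tighter and looser cuts, and check whether one group lost more tissue. These exclusions rest on anatomy and limited examples, so measure with and without them to learn how much they matter in your samples.

Analyze duodenum and ileum separately, since ileum can be about twice as bright, and compare only pups processed together. Finally, hypoxia might change the amount of enzyme in each axon. Measure fiber length in the same region before concluding that fiber density changed.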